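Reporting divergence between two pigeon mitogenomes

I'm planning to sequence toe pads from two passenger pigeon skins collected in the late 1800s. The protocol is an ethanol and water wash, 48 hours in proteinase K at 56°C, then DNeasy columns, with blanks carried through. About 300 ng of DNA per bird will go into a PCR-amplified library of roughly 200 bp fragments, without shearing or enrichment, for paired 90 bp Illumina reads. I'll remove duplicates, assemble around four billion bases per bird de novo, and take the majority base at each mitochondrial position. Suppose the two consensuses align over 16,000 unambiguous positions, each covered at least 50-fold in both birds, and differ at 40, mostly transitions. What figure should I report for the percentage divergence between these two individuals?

I'll follow a mitochondrial base from skin to consensus. During storage, its molecule may break or its cytosine may deaminate. Broken pieces lost on the column cost coverage, which you have in plenty, but deaminated cytosines can be copied as thymines, giving false C-to-T and G-to-A changes. Could these explain forty differences that are mostly transitions?

Damage affects individual molecules, mainly near their ends, and in skins of this age I would roughly expect a few percent of cytosines there and fewer inside. PCR can multiply a damaged molecule, but duplicate removal reverses that. To change a majority call at 50-fold depth, about half of the independent molecules would need the same error at the same position. That is far beyond the likely rate, and an excess of transitions is just what real mitochondrial variation shows.

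At assembly, reads from nuclear copies of mitochondrial DNA could join the pile. Four billion bases gives at most roughly threefold coverage of a pigeon nuclear genome, though, so an ordinary insertion would contribute a few reads against fifty or more and be outvoted.

At alignment, ambiguous positions get left behind. With a mitogenome of around 17,000 bases, the omission is small, although it may include some variable control region, so I would state the length compared.

I would report 0.25% uncorrected pairwise divergence, from 40 differences across 16,000 aligned positions, equivalent to 99.75% identity. No damage subtraction is needed, and correction for multiple substitutions is negligible at this distance.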